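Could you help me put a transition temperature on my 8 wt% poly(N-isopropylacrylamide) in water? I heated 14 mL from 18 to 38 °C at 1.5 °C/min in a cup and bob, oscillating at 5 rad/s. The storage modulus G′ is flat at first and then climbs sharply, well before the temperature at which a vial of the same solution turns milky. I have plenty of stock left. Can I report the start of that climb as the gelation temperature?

First repeat the ramp at 0.2, 0.5, 1 and 2 °C/min, and plot the onset against rate. Keep only the value from the slow range where it stops moving. Load fresh solution each time, because associations dissolve slowly.

Don't assume that your present value is too high. A sensor that warms more slowly than the liquid makes transitions read low, and a half-minute delay would cost 0.75 °C at your rate. That explanation is plausible but untested, and results differ between labs, so check your own offset with a thermocouple in the liquid.

Next, confirm that the slow onset stays put over 1–30 rad/s. Call it a pre-gel onset, since chains can associate before they either gel or cloud.

For gelation, run isothermal frequency sweeps through the next few degrees and find where tan δ = G″/G′ is independent of frequency. Calculate n = 2δ/π there, with δ in radians. On your slow ramp, the gel point is where G′/cos(nπ/2) crosses G″/sin(nπ/2). The unscaled crossover can be several degrees late.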